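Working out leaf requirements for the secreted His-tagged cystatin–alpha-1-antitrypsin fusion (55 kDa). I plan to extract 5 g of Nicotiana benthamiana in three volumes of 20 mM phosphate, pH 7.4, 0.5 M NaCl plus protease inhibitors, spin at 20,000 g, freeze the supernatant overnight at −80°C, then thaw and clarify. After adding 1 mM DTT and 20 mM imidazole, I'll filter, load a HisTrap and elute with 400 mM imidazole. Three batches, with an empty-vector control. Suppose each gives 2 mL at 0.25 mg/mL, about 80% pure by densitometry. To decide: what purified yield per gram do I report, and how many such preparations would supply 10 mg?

At 55 kDa, the fusion runs close to the Rubisco large subunit, which could inflate the densitometry if much reached the eluate. Here, freezing and clarifying removes some Rubisco, and 0.5 M NaCl with 20 mM imidazole keeps most of the rest off the column. The empty-vector eluate would also show any substantial host band at that position, so there is no reason to discount the 80% figure in advance.

Each preparation gives 2 mL × 0.25 mg/mL = 0.50 mg of total protein, of which about 0.40 mg is fusion. From 5 g of leaf, the purified yield to report is **about 80 µg of fusion per gram fresh weight**, with the spread across the three batches. The corresponding total eluted protein is 100 µg/g at about 80% purity.

Supplying 10 mg of fusion takes 10 ÷ 0.40 = **25 preparations, or 125 g of leaf**, with 375 mL of extraction buffer. That would deliver about 12.5 mg of total protein in 50 mL of pooled eluate.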